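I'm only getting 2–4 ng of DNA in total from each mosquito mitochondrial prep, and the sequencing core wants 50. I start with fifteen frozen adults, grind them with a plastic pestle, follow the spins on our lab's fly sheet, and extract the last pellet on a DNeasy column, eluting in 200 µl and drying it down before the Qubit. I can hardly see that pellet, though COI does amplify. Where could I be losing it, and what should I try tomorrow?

You are most likely losing it before the column. Freezing damages mitochondria, and incomplete grinding leaves many in the discarded debris. There is also little mtDNA to begin with, so a few nanograms is plausible even from a good prep. COI amplifies from traces and says little about recovery.

Tomorrow, skip the spins. Grind five to ten adults thoroughly in 180 µl ATL, add 20 µl proteinase K and digest at 56°C for two to three hours. Treat with RNase, spin out the cuticle and continue with the column. Elute in 50 µl warm AE, wait five minutes before spinning, and pass the eluate through again. Measure directly with the Qubit high-sensitivity assay, since dried DNA can redissolve poorly. You should get hundreds of nanograms or more, and 1 to 2 Gb of sequence usually gives a mitogenome.

If you need enrichment, run a parallel prep at 4°C, spinning at 800 × g for five minutes, regrinding and respinning the debris, then pelleting the pooled supernatants at 12,000 × g for fifteen. Mark where the pellet should sit and leave a little liquid over it. Compare extracted fractions by COI qPCR, allowing for volume. Signal mostly in the debris suggests poor grinding, while signal in the final supernatant suggests rupture or a dislodged pellet. Failing that, use fresh mosquitoes or request a low-input library, as many kits accept 1 ng.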